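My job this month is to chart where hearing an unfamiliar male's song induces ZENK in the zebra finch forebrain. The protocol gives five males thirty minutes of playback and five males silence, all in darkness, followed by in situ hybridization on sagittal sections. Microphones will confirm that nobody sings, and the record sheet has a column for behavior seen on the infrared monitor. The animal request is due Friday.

Ordinarily one drops singers and subtracts silence from playback, but that also maps hopping, which song provokes even in darkness and which induces ZENK around the song nuclei. That behavior column must therefore decide inclusion. I'll count movements blind from an hour before playback onward, set a limit from resting controls before seeing sections, and admit only awake, silent, still birds from either group, processing movers separately. I'll request 5/p playback males, where p is the fraction qualifying. About half may qualify, but that figure is poorly established, so a pilot comes first.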